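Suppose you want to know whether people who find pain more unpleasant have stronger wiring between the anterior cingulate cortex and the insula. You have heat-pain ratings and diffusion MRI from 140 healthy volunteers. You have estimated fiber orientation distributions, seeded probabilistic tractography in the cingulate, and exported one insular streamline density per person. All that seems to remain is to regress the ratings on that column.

In human deep frontal white matter, front-to-back bundles dominate the orientation distributions and divert streamlines heading sideways toward the insula. Your column may therefore record tracking failures as weak wiring. Inspect the routes before regressing. If they are scarce, align participants and compute the across-participant standard deviation of amplitude for each voxel and direction in that crossing region. Divide each person's amplitudes by it, favoring weak but consistent orientations, and track again. Evidence is limited, and multi-tissue deconvolution is untested, so check trajectories against tracer anatomy and report the regression both ways.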